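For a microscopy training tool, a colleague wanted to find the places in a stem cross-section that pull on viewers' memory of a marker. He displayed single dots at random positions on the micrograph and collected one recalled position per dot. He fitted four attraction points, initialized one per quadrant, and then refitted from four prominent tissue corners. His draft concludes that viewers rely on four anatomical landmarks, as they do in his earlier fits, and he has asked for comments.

The conclusion is unsupported because every fit was told to find four. Relocating the points never tested their number, and agreement with earlier fits adds no validation. A long tissue boundary or several adjacent bundles could have collapsed into one point. Without new data, the draft should say that the count was imposed and may be too low.

I recommend measuring the entire density through serial reproduction, which builds up biases too faint to see in single responses.

Seed about 500 chains uniformly over the micrograph. Present image and marker for a second, pause for a second, and take the answer with the image randomly repositioned. Hand that answer to a viewer new to the chain. Repeat about 20 times, and keep going if the distribution has not settled.

Treat the micrograph as a scene and begin with Gaussian smoothing of 0.04 of image size. That width is only a starting point for tissue, so compare it with within-chain standard deviations. For a sharper map, average one Gaussian per chain, using its mean and its covariance plus λ²I, with λ around 0.015 to 0.02. Record each region's location, strength and elongation, looking for graded bands near boundaries and junctions. Retain only peaks found in both halves of the chains and across smoothing widths.

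Add random filler trials, which should change nothing if carryover is absent, and run chains within individuals to check that viewers share a prior. Since responses can also pile up wherever memory is precise, test whether adjacent errors share a direction more often than chance. Map precision independently using same-or-shifted judgments on a grid.

Finally, give exposure, contrast, image noise and smoothing beside the count. A glimpse of about a quarter second may yield a simpler map. Limit the claim to group memory for single markers over seconds.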